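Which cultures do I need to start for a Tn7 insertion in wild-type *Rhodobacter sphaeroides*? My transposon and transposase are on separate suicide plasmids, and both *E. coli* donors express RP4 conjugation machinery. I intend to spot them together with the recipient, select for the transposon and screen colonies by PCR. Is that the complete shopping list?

Start a fourth culture, an *E. coli* conjugal helper carrying pEVS104. Your three-strain mix can leave you with empty plates in this organism, and the helper recovers integrants. It looks pointless next to two RP4 donors, and nobody has explained the effect, but use it from the outset. Begin with five volumes of recipient, one of transposase donor, two of transposon donor and two of helper, all at OD600 3.

Should colonies still be scarce, have the recipient express tnsABCD beforehand from replicating pTNS++. That does much better than triparental mating. Mate in the transposon, then cure pTNS++ by growth without antibiotic.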